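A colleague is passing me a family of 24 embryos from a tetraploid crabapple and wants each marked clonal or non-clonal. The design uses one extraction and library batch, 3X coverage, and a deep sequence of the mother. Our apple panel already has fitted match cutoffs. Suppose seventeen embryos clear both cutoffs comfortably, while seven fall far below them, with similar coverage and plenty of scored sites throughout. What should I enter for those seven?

Dismissing the seven as tetraploid sequencing noise would erase real evidence of sexual seed, and relaxing the cutoffs to admit them would inflate the clonal count.

I can see why I might be tempted. In some tetraploid apples, notably Malus platycarpa, shallow libraries mismatch the tree's own deep sequence so much that clones fail a panel's cutoffs. If this entire family were scoring low, I'd need shallow replicates of the mother before interpreting it.

Here, though, seventeen siblings from the same batch pass against the same maternal library. Clones of this tree evidently can reach the shared cutoffs under these conditions. Tetraploidy alone is no reason to treat her differently, so I'll make the calls in the usual way.

First, I'll confirm the depth filters, which are a minimum of 12 reads per embryo call for a tetraploid mother and 15 per call in her deep library. The SNPs should be thinned to one per 1,000 bp.

Next, I'll tabulate each embryo's percentage match at the mother's homozygous sites and, separately, at her heterozygous sites. Both figures must rest on at least 50 sites.

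Then I'll apply the panel's existing fifth-percentile cutoffs, reading the heterozygous one at each embryo's own coverage. An embryo has to clear both to be entered as a putative clone.

Finally, I'll look at how far the failures fall short. Each cutoff is built to reject roughly 5% of clones, so a score just under the line would deserve a note. These seven are far under it, and they have as much data as their passing siblings.

This family needs no separate baseline. If the scores come out as supposed, I'll enter seventeen putative clones and seven non-clonal embryos and return the table.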